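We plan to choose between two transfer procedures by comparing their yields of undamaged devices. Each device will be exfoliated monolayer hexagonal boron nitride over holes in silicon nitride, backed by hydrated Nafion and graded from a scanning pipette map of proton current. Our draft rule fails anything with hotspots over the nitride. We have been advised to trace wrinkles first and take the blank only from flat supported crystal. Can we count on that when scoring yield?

Yes. Flat crystal on intact nitride is a valid blank, and some wrinkles joined to holes do carry proton current over the support. Tracing them keeps that current out of the background and shows which hotspots need investigating. Your draft rule could fail sound devices, so a procedure that merely leaves more wrinkles could appear to cause more damage. Averaging all supported pixels would also raise the background against which you look for real leaks.

Apply these steps to both sets of devices.

1. Record an atomic force microscopy image after Nafion coating. Make it wide enough to take in neighbouring holes, because their wrinkles can enter your map and look like isolated faults.
2. Verify that uncovered Nafion gives far larger currents than covered Nafion. Use four-layer boron nitride, which gives no detectable current even over holes, as the negative control.
3. Build the map from settled current, such as the final 100 ms of each 500 ms dwell.
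4. Superimpose the two images and follow each wrinkle along its length.
5. Calculate the background and noise from flat supported regions, staying clear of wrinkles and rims.
6. Mark supported pixels above the noise, and sort them by whether a wrinkle connects them to any hole.
7. Log connected activity in its own column. Assign it no mechanism, since the overlay does not reveal how the protons enter.
8. Inspect unconnected activity for leakage or damage.

Do not penalise bright rims or wrinkles over the holes themselves. Those are expected, with wrinkles giving roughly five times the current of featureless crystal.

When scoring, pass an otherwise acceptable device whose supported activity all follows wrinkles to holes. Fail one in which the inspection finds leakage or damage, and choose the transfer procedure from the yields counted that way.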